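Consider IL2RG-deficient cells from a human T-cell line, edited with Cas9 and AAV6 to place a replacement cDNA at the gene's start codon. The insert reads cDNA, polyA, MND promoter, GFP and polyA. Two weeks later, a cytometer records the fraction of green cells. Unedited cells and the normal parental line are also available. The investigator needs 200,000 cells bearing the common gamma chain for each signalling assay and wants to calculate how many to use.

Two promoters produce two separate signals here: MND makes GFP, while the native promoter must make the receptor chain.

Let G be the green fraction, a the share of green cells correctly targeted, and e the share of those expressing the cDNA. The protein-positive fraction is then approximately P = G × a × e.

Reading G as correction assumes that a and e both equal one. Yet e can approach zero, possibly because the internal promoter suppresses the native one despite the polyA. G stays high regardless. Evidence for this is limited, and some loci tolerate the layout, so measure P by staining, subtracting unedited background and comparing intensity with parental cells.

Now P/G = a × e. A ratio near one validates GFP. Otherwise, estimate a by junction ddPCR with one primer outside the homology arm. High a with low P/G implicates expression.

The number to plate is 200,000/P, which becomes impractical as P vanishes. The remedy is stop-free cDNA-P2A-GFP with no internal promoter. Making GFP then requires translating the cDNA, so P should approach G.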